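A microbiologist would naturally assume that being killed by blood serum is a fixed property of a bacterial strain. Yet a probiotic E. coli that succumbs after growing in rich broth may multiply in serum after growing in minimal medium. The reason is unknown, and the broth result alone can overstate safety.

Drug resistance can be just as conditional. Pseudomonas aeruginosa normally tolerates triclosan, but a short spell in phosphate-buffered saline can leave many living cells unable to form colonies on rich agar containing it. This is also unexplained. Both cases show that an apparently inherent ability can depend on recent experience.

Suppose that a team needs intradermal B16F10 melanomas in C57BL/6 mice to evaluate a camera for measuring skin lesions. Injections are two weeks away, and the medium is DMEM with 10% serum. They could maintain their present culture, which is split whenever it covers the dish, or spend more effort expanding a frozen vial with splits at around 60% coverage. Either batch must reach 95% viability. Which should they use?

Here the supposedly inherent ability is tumor formation, and the recent experience is life in the dish. Repeatedly filling it leaves B16F10 cells alive but poorer at making tumors, probably because they adopt a more differentiated, slower-growing state. The team could be left with small lesions or none on which to try the camera. The bacteria suggest where to look, but the visible warning is peculiar to these cells: they become dendritic and pellet black.

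The frozen vial is the better choice. Pass it three to five times, always below 80% confluence, and examine the pellet at every spin. Even for an imaging project, resist favoring the darkest cells, because gray-to-white pellets give better tumors. If a pellet turns black, replace the culture with another thaw, regardless of its viability score.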